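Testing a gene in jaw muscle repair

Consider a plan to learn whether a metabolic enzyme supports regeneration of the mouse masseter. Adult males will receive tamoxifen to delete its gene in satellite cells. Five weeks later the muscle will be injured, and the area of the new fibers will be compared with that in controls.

Such measurements reflect the protein that cells bring to repair, and deletion does not ensure its absence. CaMKII, for example, can persist in quiescent satellite cells for three months after induction. Assay recombination and enzyme in pure, uncultured satellite cells from uninjured and regenerated muscle, beside controls. If the enzyme survives efficient deletion and declines only after repair, a second injury eight weeks after the first is the design to pilot against one. If resting cells already lack it, and depletion in fibers is unnecessary, choose a single injury.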